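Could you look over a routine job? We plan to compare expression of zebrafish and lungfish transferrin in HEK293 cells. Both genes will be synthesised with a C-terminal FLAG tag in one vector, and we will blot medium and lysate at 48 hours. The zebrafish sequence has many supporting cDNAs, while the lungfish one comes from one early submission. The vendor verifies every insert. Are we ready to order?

Look at where your lungfish design gets its authority: everything leads back to one submission. Whenever a gene is built from a record, it inherits that record's mistakes, and the vendor's verification passes them because they are in the design. Small errors that leave the frame open are particularly easy to miss, since the translation still looks like a proper family member.

Transferrin has many disulfides, so a miscalled cysteine could plausibly weaken your lungfish band. You would then report a species difference that no lungfish possesses. I have no evidence that this entry is wrong, only a reason to check.

The precedent is rhesus lymphocryptovirus glycoprotein H. Its RefSeq version has what is probably an assembly error near residue 614, which keeps the frame but loses a cysteine, and it expresses very poorly. Neither close homology nor identical construct design promises similar expression until the sequence is independently confirmed.

Before ordering, find a separately sequenced genome of the same lungfish species, or sequence the cDNA yourself. A RefSeq copy of the early submission doesn't count. Align both translations with several transferrins, go through them residue by residue, and synthesise the version that the independent reads and conservation both support.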